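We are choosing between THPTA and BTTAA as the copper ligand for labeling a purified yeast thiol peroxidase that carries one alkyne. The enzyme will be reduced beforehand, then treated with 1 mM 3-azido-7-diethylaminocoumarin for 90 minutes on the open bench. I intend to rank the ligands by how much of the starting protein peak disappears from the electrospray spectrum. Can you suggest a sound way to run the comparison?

Before comparing ligands, incubate reduced, alkyne-free enzyme with the azide and no copper, beside a vehicle-only sample. Keep the same 1 mM dye, buffer, bench lighting and 90 minutes, then desalt and record intact masses.

This matters because disappearance of the parent need not mean clicking. A reduced bacterial peroxiredoxin is modified by millimolar azidocoumarin alone within an hour. If your yeast enzyme shares that behavior, both ligands would get credit for chemistry that neither catalyzed.

Look at +230.27 Da, calculated for the reagent minus N₂, and at −32.06 Da for sulfur loss. Lower the deconvolution limit enough to see the second, and do not confuse it with dehydroalanine at −34.08 Da. To assess the dye itself, use a separate sample with the azide-free aminocoumarin.

Should new peaks appear with the azide, thiol blocking and foil-wrapped tubes might help, but only a clean repeat will show that they have. Once the check is clean, compare ligands under those conditions and choose the one giving the largest fraction of true click product at +258.28 Da.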